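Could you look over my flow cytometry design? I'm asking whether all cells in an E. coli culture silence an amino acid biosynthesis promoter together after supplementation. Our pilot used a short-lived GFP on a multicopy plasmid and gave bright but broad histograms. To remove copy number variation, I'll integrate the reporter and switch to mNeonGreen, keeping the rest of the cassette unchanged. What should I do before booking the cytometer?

Build the integrated reporter with the ASV degradation tag, even if your cassette currently ends in AAV or LVA. Those faster tags can perform well on plasmids yet leave single-copy cells indistinguishable from autofluorescence, which you could mistake for silencing. Your new fluorophore is also unusually susceptible to tagging, so ASV should already halve it in an hour or so.

Next, make an untagged integrant at the same site. Run both against nonfluorescent cells, checking separation and histogram width. If you also try LVA, watch for added variability, since that could resemble uneven repression. Darkness in just the tagged reporter calls for gentler degradation or stronger expression.

Reports on these tags conflict, so calibrate yours. Confirm that the host has ClpXP and is sensitive to chloramphenicol and spectinomycin, add both drugs, and sample every ten minutes over three hours. Subtract autofluorescence from the per-cell signals and see when tagged divided by untagged reaches half its starting value. Cover each growth phase you need, and finish with a well-established repression as a positive control.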